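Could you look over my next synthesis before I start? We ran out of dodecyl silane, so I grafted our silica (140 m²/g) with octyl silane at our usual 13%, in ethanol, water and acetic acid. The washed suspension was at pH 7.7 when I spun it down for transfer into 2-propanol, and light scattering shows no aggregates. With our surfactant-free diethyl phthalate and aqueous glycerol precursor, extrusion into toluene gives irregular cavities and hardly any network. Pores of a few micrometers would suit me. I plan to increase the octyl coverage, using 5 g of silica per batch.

A hasty diagnosis would blame leftover acetic acid and send you off to add base that you do not need. That diagnosis fits particles that enter alcohol straight from their water washes, near pH 3, when low ionization goes with much coarser domains. Yours left water at pH 7.7, within the desired range of 7–8. Go ahead and increase the coverage, because octyl chains need about 25–35% to support a micrometer-scale network.

1. Prepare batches at 25%, 30% and 35%. At 4 silanols/nm², your silica carries 0.93 mmol of silanols per gram, so 5 g needs about 1.16, 1.39 and 1.63 mmol of silane, respectively.
2. Graft at 70 °C and reproduce your present workup, ending at the same aqueous pH.
3. Exchange twice into 2-propanol, finish at 30–40 wt%, and recheck the particle size.
4. Cast each batch at 16 wt% particles and compare confocal sections across the full fiber width.

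That coverage range rests on one type of silica, so let your own images decide which batch to keep.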